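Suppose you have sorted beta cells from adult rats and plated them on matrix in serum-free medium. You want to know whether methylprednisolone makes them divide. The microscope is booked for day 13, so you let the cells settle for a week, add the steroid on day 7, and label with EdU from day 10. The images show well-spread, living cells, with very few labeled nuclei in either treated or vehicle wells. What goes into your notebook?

You should write, "No increase when started on day 7; inconclusive because cells may have lost responsiveness." These cells can stop responding to glucocorticoids by day 6 while nearly all remain alive. By counting backward from your booking, you may have tested cells that could no longer answer. Extra wells or a longer pulse won't help.

So plan forward from seeding. Plate on 804G matrix in Ham's F10 with 10 mM glucose, 0.5% lipid-rich albumin, 2 mM glutamine and 50 µM IBMX. On day 1, count live cells for a baseline and add vehicle or 0.1–1 µM 6α-methylprednisolone. Day 3 is your latest start. Renew medium and compound every three days.

Will the effect be spent by day 13? No, because early, continuous treatment keeps recruiting cells for about two weeks. Keep your booking and lengthen the treatment.

Give 10 µM EdU for the last 72 hours, always beginning at least two days after the first dose, since the earliest cells need about three days to reach S phase. Then count live cells across whole parallel wells with Hoechst and propidium iodide, because labeling can rise without the population growing. Divide by the vehicle count and, separately, by baseline. Expect no gain on day 6 and roughly 1.5-fold by days 12–15.

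To explain your first plate, include day 1 and day 7 starts from the same preparation. Treat each for six days, label the last three, and give each a vehicle control of its own age. If only the early start works, timing was responsible. If neither does, check dose, glucose and EdU detection.

The evidence for this window is thin. Its mechanism is unknown, and starts on days 4 and 5 are untested. With other mitogens, species or media, or with intact islets or animals, compare start days before assuming it holds.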